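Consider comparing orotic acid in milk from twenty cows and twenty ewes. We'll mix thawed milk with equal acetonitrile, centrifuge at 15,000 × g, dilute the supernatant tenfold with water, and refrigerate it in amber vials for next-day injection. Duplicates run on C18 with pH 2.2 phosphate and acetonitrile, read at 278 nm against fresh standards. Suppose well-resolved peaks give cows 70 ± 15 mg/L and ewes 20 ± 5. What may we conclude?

Picture an orotate ion as the milk thaws. It is dissolved in the watery phase, with a stable ring that freezing has left intact. Bacteria could consume it if we left the milk warm for hours, but an ordinary thaw gives them little opportunity. Then acetonitrile arrives, proteins precipitate, and metabolism effectively stops. During the spin our ion stays in the liquid, and after dilution it finds itself in about 5% acetonitrile.

Now it waits overnight. Could it degrade or crystallise? We have diluted twentyfold, so the cow vials hold about 3.5 mg/L and the ewe vials about 1 mg/L. Orotic acid is sparingly soluble, but even in the cold its limit is roughly hundreds of milligrams per litre or more. It is also in the dark, with most enzymes removed and no aggressive reagent present. To create our difference, the ewe extracts would have to lose about 70% while the cow extracts lost nothing, and we have no plausible route to that. The next day it meets the acidic mobile phase and absorbs just as the fresh standard does.

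Does it matter which milk it came from? Ewes' milk has more fat and protein, so it leaves a larger pellet and slightly less liquid. Trapped liquid does not lower the supernatant's concentration, and the smaller volume would raise the ewe readings by roughly a few percent relative to the cows. That is tiny beside a 3.5-fold difference.

We may conclude that these cows' milk contains about 3.5 times as much orotic acid as these ewes' milk. Taking the spreads as standard deviations, the difference is 50 mg/L, with a 95% confidence interval of roughly 43–57 mg/L. The overnight wait does not undermine that, although the exact ratio may differ with breed, diet and stage of lactation.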